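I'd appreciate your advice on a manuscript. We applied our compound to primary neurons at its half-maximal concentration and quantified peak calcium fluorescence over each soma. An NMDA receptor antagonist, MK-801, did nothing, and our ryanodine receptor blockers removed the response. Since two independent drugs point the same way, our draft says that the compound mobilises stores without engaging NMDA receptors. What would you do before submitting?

Your two drugs share one blind spot, because you read both in the soma. Stores can dominate there even during substantial NMDA receptor influx elsewhere. I would proceed as follows.

First, record fields containing processes, and set fixed rules for masking somata, neurites and all cellular area. Each mask should detect applied NMDA. Keep the neurite trace separate so that bright somata cannot swamp it.

Second, test each blocker and their combination at lower and higher compound concentrations. Examine the five-minute plateau as well as the peak, since a single dose or time can conceal block.

Third, run those conditions in a ten-minute ⁴⁵Ca uptake assay, ending with an ice-cold calcium-free wash containing 2 mM EGTA, lysis and counting. Do this even if neurites look negative, because imaging them is not a validated replacement. Subtract matched compound-free controls, as MK-801 alone may cut basal uptake by half.

Evoked uptake that yields to MK-801 would overturn your sentence. Without these experiments, claim a store-dependent somatic response and leave the receptor question open.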